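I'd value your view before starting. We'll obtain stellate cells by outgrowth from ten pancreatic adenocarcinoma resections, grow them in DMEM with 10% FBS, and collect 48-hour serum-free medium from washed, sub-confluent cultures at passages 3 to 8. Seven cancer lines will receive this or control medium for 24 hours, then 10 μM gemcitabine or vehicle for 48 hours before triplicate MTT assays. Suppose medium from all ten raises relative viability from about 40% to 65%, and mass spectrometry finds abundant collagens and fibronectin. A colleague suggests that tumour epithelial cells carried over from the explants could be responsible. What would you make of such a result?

Your colleague is right that epithelial cells can emerge from explants, but they would have to persist in sufficient numbers to condition the medium in all ten cultures. Primary pancreatic tumour cells generally fare poorly through repeated passage on plastic in DMEM with serum, whereas activated stellate cells thrive. By passages 3 to 8, substantial contamination is unlikely and would usually be visible as cobblestone islands. Abundant collagens and fibronectin also fit a stellate source. Routine staining for α-SMA, vimentin and cytokeratin would document this.

I would also consider how the two media differ apart from secreted products. Assuming that your control is the same serum-free DMEM, washing leaves little difference in serum, but the conditioned medium has been partly consumed. Dividing each gemcitabine reading by its own medium's vehicle reading cancels a proportional change in cell number or MTT reduction. It does not cancel a change in division rate, since slower cells are less vulnerable to gemcitabine. In a simple model where the drug halts growth, moving from 40% to 65% would require the untreated growth rate to roughly halve. Medium from sub-confluent cultures is unlikely to be that depleted, and you would see markedly lower raw readings in the vehicle wells.

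Finally, abundance in mass spectrometry does not identify the active ingredient. Matrix proteins can promote survival through integrins, but they would dominate this secretome whether or not they were responsible. Proteomics would also miss small molecules such as deoxycytidine, which competes with gemcitabine.

I would read your result as good evidence that factors released by the stellate cultures reduce gemcitabine sensitivity in vitro, with epithelial carry-over an unlikely explanation. Go ahead, and treat fibronectin and collagens as candidates. To pursue them, test whether protection stays in the fraction above 3 kDa, then whether fibronectin depletion or integrin blockade removes it.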